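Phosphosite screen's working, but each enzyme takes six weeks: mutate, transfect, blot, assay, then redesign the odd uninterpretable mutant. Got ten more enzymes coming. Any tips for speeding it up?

The biggest saving is to run the ten enzymes in parallel and make the backup mutants at the start, so that a redesign no longer costs another cycle. I'd order every construct now, sequence-verified and in the same tagged vector. For each site, get alanine plus both aspartate and glutamate, or phenylalanine for a tyrosine, and add a combined mutant where sites cluster. For serines, order glutamine too. Alanine can kill basal activity, making a lost response uninterpretable, and polar, uncharged glutamine sometimes preserves it. Include a catalytically dead version of each enzyme to define background. Synthesis usually takes two to three weeks. If that is too expensive, run the mutagenesis in a plate and use whole-plasmid sequencing.

Before ordering, spend an afternoon with PhosphoSitePlus, an alignment and the AlphaFold models. Prioritize conserved, exposed sites that respond to your stimulus. Buried residues and those near the active site are the likeliest to give uninterpretable mutants, so add another substitution there, such as cysteine or asparagine.

While you wait, get each assay working with wild type, since ten different assays will probably be your next bottleneck. Where you can, treat the stimulated enzyme with lambda phosphatase. If the phosphate comes off and activity doesn't change, move that enzyme down the queue.

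Then work in overlapping batches of three or four enzymes, transfecting in 24-well plates if the signal allows. Use the same lysate for activity and expression, and freeze single-use aliquots once you know activity survives thawing. A dot blot or tag ELISA can replace most westerns, leaving full blots for the hits. A HiBiT tag is faster still if you're ordering constructs anyway, but check that tagged wild type behaves normally. Keep wild type and empty vector, with and without stimulus, on every plate.

Try the smaller format on an enzyme you've already finished, and set a rule for dropping mutants, such as expression below a third of wild type. You can't predict which non-phosphorylatable substitution a site will tolerate, so before looking at responses, pick the one whose unstimulated activity is near wild type after subtracting empty vector and matching expression. If none qualifies, rely on the phosphatase test. Roughly three months for all ten is a reasonable target if the assays cooperate.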